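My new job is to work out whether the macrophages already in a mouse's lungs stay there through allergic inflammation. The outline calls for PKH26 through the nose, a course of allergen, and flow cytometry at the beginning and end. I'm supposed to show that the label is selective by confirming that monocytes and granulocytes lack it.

Those checks could reassure me too easily. In dust-mite-exposed BALB/c mice, those cells stay essentially unlabeled while the CD11b-positive dendritic cell gate lights up temporarily during challenges. I need to see whether ours does too.

I'll harvest twice in challenge week, including dyed saline mice and undyed allergen mice, with the latter setting my cutoff. I'll remove dendritic cells by markers before opening the dye channel.

Around four fifths of both alveolar and interstitial macrophages should start labeled. I'll measure both starting values and follow each compartment against its own.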